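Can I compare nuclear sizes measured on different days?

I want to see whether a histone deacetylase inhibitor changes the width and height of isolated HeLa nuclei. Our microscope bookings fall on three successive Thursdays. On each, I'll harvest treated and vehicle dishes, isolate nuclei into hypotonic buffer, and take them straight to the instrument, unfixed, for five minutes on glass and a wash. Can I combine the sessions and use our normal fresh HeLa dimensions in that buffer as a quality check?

Most people would compare treated with vehicle within each session and then combine the differences, and that is what you should do.

Samples spread over several weeks need more thought when some of them wait at −80 °C in 70% glycerol. HeLa nuclei kept like that are roughly 25% narrower and a third shorter just after they return to their buffer, so a fresh reference would mislead. You are harvesting dishes each Thursday and measuring straight away. Every nucleus is fresh, as your reference is, and that problem does not arise.

The ordinary routine will serve:

1. Seed both groups at the same density, and keep the treatment time and vehicle concentration constant between weeks.
2. Isolate the two groups side by side, using the same buffer recipe, adhesion time and wash. Alternate which group goes on the instrument first.
3. Check the scale calibration, and code the samples so that you do not know which you are measuring.
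4. Measure width and height on intact, single nuclei, chosen by rules you set in advance.
5. Compare the vehicle values with your normal fresh dimensions, without any scaling. If they are far off, inspect the buffer, the calibration and the cultures.
6. For each Thursday, subtract the vehicle mean from the treated mean, separately for width and height.
7. Report the average of those three differences with its confidence interval, and show the individual sessions. Your independent replicates are the three preparations, because nuclei from one dish share their culture and handling.

Pairing within a session takes care of day-to-day shifts that affect both groups alike. Extra glycerol controls or a recovery time course would answer a question your experiment doesn't pose. Keep your bookings, combine the paired results, and use the fresh reference as it stands.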